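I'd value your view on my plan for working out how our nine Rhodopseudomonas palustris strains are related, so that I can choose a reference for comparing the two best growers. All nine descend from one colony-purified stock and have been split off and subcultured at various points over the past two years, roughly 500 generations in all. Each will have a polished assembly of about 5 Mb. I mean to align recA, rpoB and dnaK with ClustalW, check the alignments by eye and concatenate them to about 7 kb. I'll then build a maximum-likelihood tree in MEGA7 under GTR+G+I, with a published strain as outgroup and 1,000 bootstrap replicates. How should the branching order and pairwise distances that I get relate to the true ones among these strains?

The signal for this tree begins as mutations arising after the founding colony. At a rough bacterial rate of 10^-10 to 10^-9 substitutions per base per generation, 500 generations gives about 0.25 to 2.5 substitutions per 5 Mb lineage. Selection during subculture could raise the number recovered to a handful, but there is little history recorded even in the whole genome.

Extracting three genes then leaves behind 99.86% of that sequence. The expected yield in 7 kb is roughly 0.0004 to 0.004 substitutions per lineage. Even granting all nine strains 500 independent generations, the chance of any change is a few percent at most. A hundredfold mutator might contribute one, but a change must be shared by strains to group them. The problem is therefore an absence of variation, and choosing other housekeeping genes would not help.

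Alignment and model fitting cannot restore what is missing. The outgroup will supply essentially all variable sites, making the analysis look productive while saying nothing about order within the nine. The software may still draw a bifurcating tree by breaking ties, and any isolated difference would need checking as a possible assembly error.

The expected result is nine identical sequences, pairwise distances of zero and an unresolved cluster, with any displayed branching order arbitrary. Those distances correctly reflect very close kinship but miss the real differences. Instead, map reads from every strain to one polished assembly and compare whole genomes for substitutions, indels, insertion-sequence movements, rearrangements and plasmid changes, verifying each candidate. Shared variants may recover some branches, although the subculture records will probably give the better pedigree. The best reference is the founding stock, sequenced if available, or otherwise the consensus of the nine. The two best growers can then be compared directly against it.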